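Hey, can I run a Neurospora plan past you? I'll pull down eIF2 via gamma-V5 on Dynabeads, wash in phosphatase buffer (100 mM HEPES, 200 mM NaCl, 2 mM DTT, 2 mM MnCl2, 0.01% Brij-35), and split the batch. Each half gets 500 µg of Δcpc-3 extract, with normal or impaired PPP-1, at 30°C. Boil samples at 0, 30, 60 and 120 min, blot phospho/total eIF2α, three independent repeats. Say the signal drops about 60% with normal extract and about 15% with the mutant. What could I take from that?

A phosphatase could ride along with eIF2 on the beads, but you're splitting one batch, so both halves get the same amount. Its activity alone should account for no more than roughly the 15% loss in the mutant reaction, and it can't explain the gap between 15% and 60%. Both extracts also lack CPC-3, so different rates of rephosphorylation by that kinase aren't responsible, and normalizing to total eIF2α covers substrate loss.

If the gap holds across your three repeats, you can conclude that efficient eIF2α dephosphorylation in these extracts depends on PPP-1. That fits PPP-1 being the main eIF2α phosphatase here, acting directly or through other extract components.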